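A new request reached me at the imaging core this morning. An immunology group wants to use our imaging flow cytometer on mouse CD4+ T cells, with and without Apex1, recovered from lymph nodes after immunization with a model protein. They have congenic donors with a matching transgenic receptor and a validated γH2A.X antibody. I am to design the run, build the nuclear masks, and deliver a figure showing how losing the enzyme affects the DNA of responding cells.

I could label the axis "DNA damage" and expect glowing knockout nuclei, but a camera sees the same phosphorylation that an ordinary cytometer does. It reflects replication and repair signaling, which healthy responding T cells have in abundance.

1. I need the prediction first. Does this enzyme make breaks or seal them, and will the mutant keep cycling? Apex1 cuts at abasic sites, and T cells without it divide poorly. I expect dimmer knockout nuclei, with more lesions and more apoptosis.

2. I will establish the range using naive and activated wild-type cells. Setting laser power on the knockout could saturate the controls.

3. I will ask for dye-labeled donors, mixed equally in shared hosts and harvested between days five and nine. For each mouse I will divide knockout nuclear intensity by wild-type nuclear intensity, anticipating less than one.

4. I will repeat that calculation at matched division number and DNA content. If the difference vanishes, reduced cycling probably accounts for it. If it survives, weaker repair signaling gains support, although selective death could still contribute.

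5. The damage claim needs a separate measurement, so I must insist on an extra harvest on day four or five. We will sort by genotype and division, then quantify abasic sites with an aldehyde-reactive probe. The excess should be greatest beyond two divisions.

6. Around day five we will stain for annexin V and cleaved caspase-3. Dim nuclei in a dying, lesion-rich population mean that repair has failed.

7. To establish cause, I will suggest re-expression. Full-length and redox-dead Apex1 should restore division and remove lesions, while endonuclease-dead protein should do neither.

The support for this direction is thin and other groups' findings are mixed, so I will inspect a pilot before locking the template. I will not assume it carries over to drug treatments, other cell types or later repair defects.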